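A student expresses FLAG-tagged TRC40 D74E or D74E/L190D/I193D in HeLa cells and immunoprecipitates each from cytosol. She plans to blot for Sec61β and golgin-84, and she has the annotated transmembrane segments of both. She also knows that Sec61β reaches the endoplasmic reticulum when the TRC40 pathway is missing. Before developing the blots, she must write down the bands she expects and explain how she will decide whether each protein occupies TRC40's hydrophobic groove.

**Which protein should remain with the aspartate mutant?**

Golgin-84 should remain, because a histidine lies centrally in its transmembrane segment. The aspartates form a negative patch that may accommodate such segments. Sec61β should drop strongly. Its backup routes determine whether it needs TRC40, but they say little about how it binds.

**Would a strong golgin-84 band show that binding occurs outside the groove?**

No, because the mutant groove may have changed its preference while remaining usable. She should add D74E/L190K/I193K and use detergent-free, ultracentrifuged cytosol without crosslinker. She then divides each client signal by its bait signal and compares that ratio with D74E. Retention with aspartates but loss with lysines suggests charge-sensitive groove binding. Retention with both suggests another mode, possibly chaperoning.

**Would loss with lysines prove that the histidine is responsible?**

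It would not. The electrostatic explanation is a hypothesis drawn from a few related golgins, and charge reversal does not release them all. She should replace the histidine and check whether retention by the aspartate mutant falls.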